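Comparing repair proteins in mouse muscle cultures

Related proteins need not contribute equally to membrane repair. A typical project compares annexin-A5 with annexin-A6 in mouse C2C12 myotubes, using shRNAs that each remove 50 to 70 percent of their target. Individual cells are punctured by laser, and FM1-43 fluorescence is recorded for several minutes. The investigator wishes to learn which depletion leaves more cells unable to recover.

The comparison should rest on cell fate at one hour. Incomplete silencing can leave roughly half of the short recordings without a clear interpretation, probably because the remaining protein differs among cells. A tally of unmistakable dye failures may therefore make a serious defect look mild.

Cultures are grown on gridded glass. Where annexin depletion prevents myoblast fusion, shRNA is introduced about eight hours after the switch to differentiation medium. Targets and unwounded neighbors are photographed and numbered by grid square. Wounds are made in 2 mM calcium at a dose most controls tolerate, and each field is photographed again an hour later.

The loss fraction equals the number of wounded cells missing divided by the total wounded, with none excluded for an unclear trace. Each knockdown is compared with a scrambled control, and repaired, unrepaired and undetermined traces are tabulated alongside.

Because results differ among laboratories, local validation is necessary. If knockdown detaches unwounded neighbors, or a viability dye reveals dead cells still attached, this endpoint should not be used.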